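A microbiologist would naturally assume that two blank stains make a flagged blood culture unlikely to hold anything unusual. Yet yeasts can dominate what later grows, possibly because sparse or clumped cells never reach the sampled drop. A second test offers little protection against a weakness it shares with the first.

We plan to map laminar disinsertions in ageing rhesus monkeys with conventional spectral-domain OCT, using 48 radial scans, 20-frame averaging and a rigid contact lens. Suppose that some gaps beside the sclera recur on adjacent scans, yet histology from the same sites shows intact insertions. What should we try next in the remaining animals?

The parts match as follows.

- The two stains correspond to adjacent scans.
- Reliance on a drop corresponds to reliance on one polarization component.
- Yeasts missed twice correspond to intact tissue repeatedly shown as dark.

In humans, scleral birefringence produces such false disinsertions, even en face. Monkey sclera is also collagenous, so suspect the same overcounting, which more averaging would not cure.

A culture can be left to grow, but a living eye needs different optics. Use two-channel detection with balanced reference powers. Locate the gap in |E1 + E2|², then view that slice in the polarization-independent image, |E1|² + |E2|². A birefringence band should fill in. Until then, record each gap as a suspected defect, with this artifact not excluded.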